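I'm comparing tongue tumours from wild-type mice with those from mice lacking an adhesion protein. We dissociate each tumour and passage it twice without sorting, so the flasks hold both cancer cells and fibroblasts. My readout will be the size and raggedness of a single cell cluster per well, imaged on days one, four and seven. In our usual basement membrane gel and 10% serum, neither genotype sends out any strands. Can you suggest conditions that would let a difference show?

Most people would first stir collagen I into the gel to give the cells fibres to follow. With fibroblasts packed into the cluster, that is risky. Collagen activates them, they haul on it, and the gel can be destroyed in roughly five days, before your last image. A genotype with stronger fibroblasts could then appear less invasive. No safe collagen dose is known, so supply the stimulus in the medium.

1. Expand fibroblasts from the tumours, ideally myofibroblastic ones near passage four, in DMEM/F12 plus 10% fetal bovine serum. Harvest their medium when they cover 80–90% of the flask.
2. Clear it by centrifugation and 0.22 µm filtration, then keep aliquots at −80°C. Give both genotypes the same pooled batch.
3. Blend it half and half with complete Endothelial Cell Growth Medium 2, which contributes EGF, FGF2, IGF1 and VEGF. Simply cutting serum will not maintain the fibroblasts.
4. Coat a 96-well imaging plate with 30 µL per well of unsupplemented 4 mg/mL Matrigel and allow two hours for setting.
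5. Pipette on another 10 µL and, while it is liquid, deliver 5,000 cells in 5 µL to its middle. Scattered cells would form only small, sluggish structures.
6. Add the blend. Replacing it every two or three days is sensible, although that interval is untested.
7. On each imaging day, measure area and calculate raggedness as perimeter²/(4π × area). A circle scores one.
8. Finish by staining for E-cadherin and vimentin to verify that both cell types remain. Do not score cells carrying both as fibroblasts, since they may be cancer cells in partial epithelial–mesenchymal transition.

Support for these conditions is slim and comes from human tumours. Before committing your samples, take untreated wells of each mouse isolate to day seven, inspecting the gel edge closely from day five and focusing down to check for fibroblasts spreading on the plate.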